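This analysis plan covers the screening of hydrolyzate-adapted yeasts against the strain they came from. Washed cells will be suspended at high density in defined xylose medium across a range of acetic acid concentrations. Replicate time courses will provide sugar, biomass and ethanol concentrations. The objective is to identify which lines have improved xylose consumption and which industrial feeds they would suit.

Design. Each line and its ancestor will enter the assay from two precultures differing only in sugar, glucose or xylose. Adaptation can improve either fully induced uptake or the ability to start using xylose after glucose. The customary xylose preculture conceals the second gain, while glucose alone can conceal the first.

Handling. Cells will be collected at a matched stage before their sugar runs out, since glucose depletion can relieve repression. Aeration and pH will be equal throughout.

Calculation. Specific uptake is the xylose concentration consumed divided by the product of elapsed time and average biomass concentration. Lag stays in the calculation: one interval will run from inoculation to a time when every culture still has xylose. Dividing glucose-grown by xylose-grown uptake gives a switching index, and acid-free controls will show whether better switching is general or specific to acid stress.

Interpretation. Reversed rankings are a possibility with only narrow support, so strain × preculture interaction will be tested before data are combined. Glucose-grown ranks will guide choices for feeds where glucose is consumed first, and xylose-grown ranks for induced cells entering low-glucose liquor. Selections require confirmation in real hydrolyzate.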